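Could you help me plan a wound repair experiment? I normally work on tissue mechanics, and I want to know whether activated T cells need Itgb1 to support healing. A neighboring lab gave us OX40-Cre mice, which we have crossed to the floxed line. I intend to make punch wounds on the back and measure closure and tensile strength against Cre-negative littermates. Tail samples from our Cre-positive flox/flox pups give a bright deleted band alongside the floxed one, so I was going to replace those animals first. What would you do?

The standard comparison of intact littermates assumes that only T cells lose the gene. OX40-Cre also recombines extensively in uninjured epidermis and hair follicles, whose cells close the wound. Treat your mice as combined keratinocyte and T cell knockouts, and use them mainly as donors.

1. Keep those pups. Tail epidermis should give a deleted band, while deeper tissues give the floxed band. That pattern is inferred, so test sorted B cells and Cre-negative littermates for inherited deletion.
2. Pass one Cre copy through the mother, because recombination is frequent in the male germline, and cross in a Rosa26 reporter.
3. Look for the reporter in sections of healthy back skin. An OX40 antibody can miss recombined tissue.
4. Measure Itgb1 deletion in sorted keratinocytes and T cells. The evidence comes from reporter imaging and a single floxed gene, and your allele may differ.
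5. Build the decisive experiment in irradiated, congenically marked, Cre-negative hosts. Give one group Cre-positive flox/flox marrow and the other Cre-positive marrow with wild-type Itgb1. Both groups then have genetically normal epidermis and the same radiation exposure.
6. Wait eight to twelve weeks and confirm chimerism before wounding. Use Rag-deficient hosts if surviving host T cells could hide a defect.
7. To rule out other marrow-derived cells, transfer purified T cells into Cre-negative recipients. Give large numbers to limit activation caused by lymphopenia.
8. Measure the epidermal contribution by wounding mutant and control hosts reconstituted with wild-type marrow.

If T cells need the gene for repair, impaired healing should travel with the donor cells. If it stays with the mutant host, suspect the skin. Your original design may suffice if the allele remains intact in keratinocytes, or if you can demonstrate that losing it there leaves closure and strength unchanged.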